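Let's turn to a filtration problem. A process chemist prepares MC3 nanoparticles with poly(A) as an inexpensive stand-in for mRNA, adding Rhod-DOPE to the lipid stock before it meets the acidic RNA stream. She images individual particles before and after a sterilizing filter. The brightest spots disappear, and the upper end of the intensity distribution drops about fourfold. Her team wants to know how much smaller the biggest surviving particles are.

You may be thinking that they have half the radius, because phospholipids coat surfaces and area goes as radius squared. But think about the charges in the mixer. MC3 is positive, RNA is negative, and this dye is negative too. It probably gets swept inside with the RNA, so our starting expectation is that brightness measures volume. Take the cube root of one quarter and you get 0.63. The radius has fallen by only a little over a third.

Now, that expectation comes from MC3 particles carrying mRNA, and the electrostatic story hasn't been tested directly. With poly(A), she should check. She sizes particles by scattering, corrects for any evanescent dimming, and plots log brightness against log radius. Call the slope b. Her radius ratio is then one quarter raised to the power 1/b.

She can also tag the RNA. If both signals fill the volume, RNA over rhodamine will hardly change from small particles to large ones. And if she wants a signal that really does measure surface, she should put the fluorophore on the PEG-lipid.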